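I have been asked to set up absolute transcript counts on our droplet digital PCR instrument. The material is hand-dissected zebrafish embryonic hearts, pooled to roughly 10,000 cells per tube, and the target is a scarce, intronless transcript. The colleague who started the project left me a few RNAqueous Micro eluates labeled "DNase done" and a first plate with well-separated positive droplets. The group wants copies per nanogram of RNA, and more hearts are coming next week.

A droplet turns positive when it holds an amplifiable molecule, whether that is cDNA or a piece of genome carried through extraction. Good separation cannot tell me which. Nor can the label, because this kit's DNase can leave DNA behind, sometimes even after a second digest.

For next week I will use RNeasy Plus Micro, since its gDNA Eliminator column should remove nearly everything at this input. The support for that is narrow and does not cover hearts, so I will pilot about five preparations with removal and five without, giving half of each eluate a heat-labile, double-strand-specific DNase.

Then I will run qPCR on 2 ng portions with no reverse transcription, including the inherited eluates and water blanks. I need a reference assay that amplifies genomic DNA and a multicopy repeat assay, because the former can miss low residue. Within each, 2^(Cq untreated − Cq treated) approximates the fraction left. If only the repeat appears, faintly, digestion is optional. If both appear, I will digest and retest before reporting any counts.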